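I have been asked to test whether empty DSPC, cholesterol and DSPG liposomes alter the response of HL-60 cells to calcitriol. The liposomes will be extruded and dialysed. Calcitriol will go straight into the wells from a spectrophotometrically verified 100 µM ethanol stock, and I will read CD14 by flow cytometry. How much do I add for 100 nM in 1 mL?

These lipids would worry me if they were carrying the drug through preparation, since film-loaded DSPC liposomes retain only about 2% of their calcitriol after extrusion and dialysis. That calls for DOPC and dosing from a batch assay. My calcitriol, however, goes directly from a verified stock into the culture and meets neither step, so the amount pipetted is the dose.

Ordinary dilution applies, and 100 µM to 100 nM is a thousandfold. I will keep the DSPC, add 1 µL of stock per 1 mL culture, and match the ethanol in the controls.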